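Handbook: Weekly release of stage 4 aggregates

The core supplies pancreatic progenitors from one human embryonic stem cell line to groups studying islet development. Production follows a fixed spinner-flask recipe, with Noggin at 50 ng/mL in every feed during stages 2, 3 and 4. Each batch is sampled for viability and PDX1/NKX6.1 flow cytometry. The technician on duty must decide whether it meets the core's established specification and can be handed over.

1. Confirm the feeds were logged. Omitting BMP inhibition can leave intestinal CDX2 inside double-positive cells, with poor endocrine yield, and would warrant co-staining. Our continuous Noggin addresses that concern, so use the standard panel.
2. Gate live single cells against the negative control to exclude background.
3. Release batches meeting the usual viability and double-positive limits, since the process is unchanged.
4. Reserve extra endocrine testing for recipe changes. An early LDN193189 pulse, for example, can match Noggin's low CDX2 without delivering its improved yield.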